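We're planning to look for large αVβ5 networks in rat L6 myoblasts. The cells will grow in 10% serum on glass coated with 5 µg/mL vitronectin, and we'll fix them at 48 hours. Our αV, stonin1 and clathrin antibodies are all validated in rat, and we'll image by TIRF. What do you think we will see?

Species cross-reactivity would be most people's question, and your validation answers it.

However, you're counting on a known ligand to produce an extensive structure almost immediately. Engaging a receptor and organizing it over a wide area are different outcomes, and the first can precede the second by many days.

In mouse C2C12 myoblasts, vitronectin gives focal adhesions within a day but large networks only by about day ten. I therefore suspect you'll see mainly focal adhesions, and might write L6 off too early. I can't be sure, because the reason for the timing is unknown and it may not carry over to rat cells.

Add coverslips with fibrillar collagen I, on which serum-grown C2C12 cells appear much faster, forming networks in one to three days. Use eight volumes of 3–4 mg/mL stock to one each of 10× DMEM and 10× reconstitution buffer, mixed cold at pH 7.4, spread thinly and polymerized for 30 minutes at 37 °C. Fix both coatings at 24, 48 and 72 hours, and compare the proportion of cells with interconnected αV and stonin1. Quantify clathrin plaques independently, as they cover only a minority of the network in C2C12.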